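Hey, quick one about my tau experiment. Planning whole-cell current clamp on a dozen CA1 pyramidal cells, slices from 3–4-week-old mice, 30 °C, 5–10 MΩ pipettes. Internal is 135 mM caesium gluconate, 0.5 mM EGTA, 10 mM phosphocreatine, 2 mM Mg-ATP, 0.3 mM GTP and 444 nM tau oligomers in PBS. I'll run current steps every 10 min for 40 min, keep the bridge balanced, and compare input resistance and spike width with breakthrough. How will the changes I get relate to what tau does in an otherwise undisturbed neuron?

Suppose every cell shows rising input resistance and broader spikes despite stable access and a balanced bridge. The step those checks cannot see is replacement of intracellular potassium with 135 mM caesium. Caesium blocks many potassium channels that set resting resistance and repolarise spikes. It enters within minutes and reaches dendrites more slowly, so the breakthrough comparison confounds its arrival with tau's. This effect is essentially certain and large: cells depolarise, resistance rises, and spikes broaden severalfold or become plateaus.

Forty minutes of washout and added PBS could also cause drift, but probably much less, provided the PBS fraction is small. A vehicle group would reveal that drift, yet could not recover tau's effects on channels that caesium has already blocked.

The measured changes will therefore mainly reflect caesium loading and will not predict what tau does in an undisturbed neuron. Use a potassium gluconate internal with HEPES and some chloride, adjusted for pH and osmolarity, and interleave tau cells with matched PBS controls over the same 40 minutes. The difference between those time courses estimates tau's effect in a dialysed but normally spiking cell.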